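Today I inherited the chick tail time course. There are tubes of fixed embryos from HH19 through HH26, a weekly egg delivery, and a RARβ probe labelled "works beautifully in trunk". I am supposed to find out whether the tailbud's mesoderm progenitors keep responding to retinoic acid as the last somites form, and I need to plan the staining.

What would pale progenitors tell me? With this probe, very little, since RARβ underreports in the late tailbud and success in trunk cannot establish sensitivity there. I could mistake continuing signalling for a shutdown. I will make antisense Crabp2, a target with DR1/DR2 elements in place of DR5, and run the series with that. It must earn my trust in the progenitors themselves, so I will give matched HH20 tail explants 24 hours in vehicle or RAR and RXR antagonists (5 µM), then stain them side by side. If progenitor staining drops, I have my readout.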